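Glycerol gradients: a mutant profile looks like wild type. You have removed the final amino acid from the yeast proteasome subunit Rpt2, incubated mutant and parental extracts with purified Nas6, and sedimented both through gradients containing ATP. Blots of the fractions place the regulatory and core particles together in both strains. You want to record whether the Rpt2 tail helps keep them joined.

Treat this profile as inconclusive, because the shortened tail may still contribute. Losing one residue makes Rpt3 and Rpt5 mutants vulnerable to Nas6, but Rpt2 responds only when its entire HbYX motif is gone, and then more weakly.

Remake the strain without the last three residues. It will be viable and retain enough 26S to assay. Repeat the gradients with and without Nas6, keeping ATP present, and look for regulatory particles moving into lighter fractions. The Rpt2 evidence comes mainly from qualitative gels, so check your gradient with an Rpt5 tail mutant.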